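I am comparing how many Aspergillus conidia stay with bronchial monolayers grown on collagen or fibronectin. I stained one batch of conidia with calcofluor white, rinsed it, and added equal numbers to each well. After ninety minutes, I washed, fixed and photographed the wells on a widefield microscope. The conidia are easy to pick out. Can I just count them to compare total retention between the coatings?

Routine calcofluor scoring goes wrong when dye is added after coculture and dimness is read as uptake, because epithelial cells can make external conidia stain poorly. Your conidia were stained before meeting the cells, and the dye merely locates them, so that problem does not arise.

Go ahead and count. Choose random fields with comparable cell coverage, divide conidia by monolayer area, average within wells, and compare coatings across independent experiments. Report the result as cell-associated conidia. Total retention includes both attached and engulfed conidia, so you need no confocal stacks.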